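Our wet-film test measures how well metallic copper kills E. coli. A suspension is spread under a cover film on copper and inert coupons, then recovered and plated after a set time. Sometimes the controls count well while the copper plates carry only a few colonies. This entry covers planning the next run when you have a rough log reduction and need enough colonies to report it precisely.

1. Keep the pre-culture method, because liquid-grown cells are harder to kill than agar-grown cells.
2. Keep the contact time, because it sets the reduction, R = log10(control count / copper count).
3. Raise the density, using survivors = density × film volume × 10^(−R). Copper-binding calculations predict protection, but expect roughly constant R from 10^5 to 10^9 cfu/mL, so tenfold more cells leave tenfold more survivors.
4. Compare R at three densities side by side, using three independent cultures, because evidence is thin and other labs' results are mixed.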